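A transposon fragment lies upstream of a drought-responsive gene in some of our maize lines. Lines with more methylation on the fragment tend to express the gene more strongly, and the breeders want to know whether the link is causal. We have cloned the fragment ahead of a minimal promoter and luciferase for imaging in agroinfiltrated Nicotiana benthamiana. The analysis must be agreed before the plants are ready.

Remove methylation from the fragment with dCas9-TET1 as well as adding it with a methyltransferase. The maize pattern invites us simply to add methylation and look for brighter patches. If the host has already methylated the reporter, however, there may be no brightening, and we would discard a true hypothesis.

Infiltrate a central guide, each end guide and a scrambled guide individually, since a poorly placed guide may miss the relevant cytosines. Combine each with active TET1, dead TET1, unfused dCas9, and active and dead methyltransferase. Include the bare minimal promoter and a known methylation-independent element as negative controls.

Within leaves, divide the targeting/scrambled light ratio for active TET1 by that for dead TET1. Test the logarithm against zero, with plants as replicates. Our hypothesis predicts a quotient below one for TET1, or above one for the methyltransferase if unmethylated sites remain. Comparable dimming with inactive fusions points to binding.

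This approach has little validation and no established effect size. Confirm editing by bisulfite sequencing targeted and scrambled samples, and report unchanged light with unchanged methylation as inconclusive.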